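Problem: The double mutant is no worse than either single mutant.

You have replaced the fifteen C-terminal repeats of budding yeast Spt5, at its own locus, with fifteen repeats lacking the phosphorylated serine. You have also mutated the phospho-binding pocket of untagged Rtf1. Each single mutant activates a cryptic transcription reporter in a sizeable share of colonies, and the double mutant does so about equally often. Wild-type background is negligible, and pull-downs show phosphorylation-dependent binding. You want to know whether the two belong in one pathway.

Likely cause: This is ordinary epistasis, and it supports a shared pathway.

Repeat alleles can mislead when they are built on a shortened array. The missing repeats then count as a third mutation, which can make partners in one pathway look strongly synergistic. Your allele replaces fifteen repeats with fifteen, so the strain is a true double mutant and needs no rebuilding.

Action: Score all four genotypes in independent biological replicates, and call the single-mutant frequencies a and b. Compare the double mutant with max(a, b), the approximate expectation for epistasis, and with a + b − ab, the expectation for independence. Put confidence intervals on the observed and predicted values, because two frequencies that look alike may still be compatible with either model. Confirm that the reporter has room to register a stronger defect, and check the pattern with a second phenotype.

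If the double mutant stays near the stronger single mutant and clearly below independence, report that the genetics and the binding data together support one pathway.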